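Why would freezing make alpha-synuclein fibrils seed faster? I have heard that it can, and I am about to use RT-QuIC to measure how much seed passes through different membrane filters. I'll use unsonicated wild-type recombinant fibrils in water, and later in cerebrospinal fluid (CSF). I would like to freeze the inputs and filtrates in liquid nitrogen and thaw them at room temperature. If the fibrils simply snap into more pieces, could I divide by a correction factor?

The cause has not been established. Breakage into extra seeds is possible, but altered fibril structure explains the behaviour at least as well.

The effect itself is clear in at least one assay, with the fibrils and freezing method you describe. Water dilutions have markedly shorter lags after one cycle, and shorter ones still after five. CSF dilutions show no apparent change over five cycles. Since the shift in water is greatest at low concentrations, a single factor won't work. Your dilute filtrates are the most vulnerable samples, and a good filter could look leaky.

Here is how I would proceed.

1. Keep snap-frozen stock at −80 °C, at 50 µM monomer equivalents in 50 mM Tris pH 7.0, 100 mM NaCl and 0.02% sodium azide.
2. Make water dilutions for 50 pM and 50 nM final. Split each, and freeze and thaw one portion once. Use identical tubes and mixing, and equal time in the liquid state.
3. Assay all portions in triplicate on one plate, including unseeded controls.
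4. If the lags separate by more than the replicates do, verify that on another day and work with fresh dilutions. If they agree, one freeze is acceptable, with later checks of stored aliquots against fresh dilutions.
5. Read inputs and filtrates against standards with their own diluent and freezing history. Divide the filtrate concentration by the input concentration to obtain the fraction passing.
6. For the CSF stage, make tenfold standards in seed-negative CSF. This fluid accelerates seeding in one assay and strongly suppresses it in another, for reasons still unresolved. Avoid bloody specimens, as 100 to 1,000 red cells per microlitre add roughly five to seven hours.
7. Run one low spike in several donors' negative CSF next to water, long enough to catch the last. The differences you see will remain in your data, so treat quantities compared across donors as approximate.

For your first filter comparison, dilute, filter and load the plate on the same day, with standards made alongside.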